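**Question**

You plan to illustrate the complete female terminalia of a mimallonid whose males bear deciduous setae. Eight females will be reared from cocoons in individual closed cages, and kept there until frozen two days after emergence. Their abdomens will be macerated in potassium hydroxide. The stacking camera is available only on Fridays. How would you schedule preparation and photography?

**Model answer**

Newly emerged moths can have soft cuticle, but two days allows it to harden.

Preparing ahead means handling specimens before recording them, which can erase anything loosely lodged inside. In female mimallonids, extension can empty pouches of most of their setae, apparently acquired from a mate, and so hide evidence of transfer. For that to happen, a female must first have encountered a male. These spend their whole adult lives caged alone, and have no transferred setae to lose.

I would therefore follow the ordinary sequence. Early in the week, I would macerate, clean, extend and lightly stain all eight, holding them in labelled vials of glycerol. On Friday, I would take dorsal and ventral photographs in a single session.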